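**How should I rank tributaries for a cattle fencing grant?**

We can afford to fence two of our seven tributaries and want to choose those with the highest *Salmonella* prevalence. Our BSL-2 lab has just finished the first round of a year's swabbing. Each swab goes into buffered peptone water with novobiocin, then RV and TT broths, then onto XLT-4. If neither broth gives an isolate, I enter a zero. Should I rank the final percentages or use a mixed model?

Fix the zeros first, because either analysis will inherit them. RV and TT can both miss *Salmonella* that would grow from the pre-enrichment itself. You could be losing a tenth or more of your positives, enough to reorder closely matched tributaries if the losses fall unevenly.

Keep both broths. On the day you inoculate them, also streak every pre-enrichment onto its own XLT-4 plate. Hold it at 37°C, examine it at 24 and 48 hours, then purify up to three suspect colonies for agglutination or PCR. A confirmed isolate from any route counts, even if serotyping later fails. A zero requires the direct plate to be negative too.

If round one's pre-enrichments were refrigerated, plate them now, but flag that round because it was handled differently. Keep the routes fixed afterward, and visit all tributaries on the same dates, since broth recovery can slump for months.

Then rank by any-route positives divided by swabs tested, with confidence intervals. Evidence for the gain is limited, and it may vary with incubation conditions, so compare this ranking with your broth-only one.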